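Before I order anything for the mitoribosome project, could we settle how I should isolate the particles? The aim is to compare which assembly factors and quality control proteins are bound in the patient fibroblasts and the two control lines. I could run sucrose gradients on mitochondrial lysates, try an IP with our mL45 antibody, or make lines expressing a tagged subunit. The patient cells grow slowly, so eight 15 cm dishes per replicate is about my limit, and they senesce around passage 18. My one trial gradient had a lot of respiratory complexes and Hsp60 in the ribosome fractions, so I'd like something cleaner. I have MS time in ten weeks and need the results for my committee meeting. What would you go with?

I'd go with the mL45 IP, provided it passes a two-week pilot in control cells. It suits limited material and should remove most of the respiratory complexes and Hsp60, which simply co-sediment in a gradient. Tagged lines would use up too many of your weeks and passages.

The catch is that mL45 captures large subunits, their assembly intermediates and monosomes, but misses free small subunits. If the patient's defect points to the small subunit, use gradients or an antibody against that subunit instead.

For the pilot, make crude mitochondria from eight dishes and lyse in 20 mM HEPES pH 7.5, 100 mM KCl, 20 mM MgCl2 and 1% digitonin, with protease and RNase inhibitors. Try 1% Triton X-100 on half, since mL45 faces the membrane and its epitope may be masked. Bind for two hours at 4 °C with about 5 µg of antibody crosslinked to magnetic beads, then wash four times with 0.1% detergent. Go ahead if blots show that:

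- A good share of mL45, ideally half or more, leaves the lysate.
- Other large-subunit proteins and some small-subunit protein come with it, showing that you have particles.
- Hsp60 and respiratory subunits are close to the IgG control.

Start expanding the patient cells now, and freeze mitochondria from each harvest at matched passages. Aim for four independent replicates per line, or three at minimum, with IgG controls. Do the IPs together by week seven and digest on the beads, leaving time for a repeat. Normalise factors to the median of the large-subunit proteins, because the patient may simply have fewer ribosomes, and keep some input to distinguish altered binding from altered abundance.

If the antibody fails, run 10 to 30% sucrose gradients and analyse the small-subunit, large-subunit and monosome regions separately. They're dirtier, but MS tolerates that, and a parallel RNase-treated sample helps show which proteins depend on ribosomes. For now, order only beads, control IgG, digitonin and any missing blotting antibodies.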